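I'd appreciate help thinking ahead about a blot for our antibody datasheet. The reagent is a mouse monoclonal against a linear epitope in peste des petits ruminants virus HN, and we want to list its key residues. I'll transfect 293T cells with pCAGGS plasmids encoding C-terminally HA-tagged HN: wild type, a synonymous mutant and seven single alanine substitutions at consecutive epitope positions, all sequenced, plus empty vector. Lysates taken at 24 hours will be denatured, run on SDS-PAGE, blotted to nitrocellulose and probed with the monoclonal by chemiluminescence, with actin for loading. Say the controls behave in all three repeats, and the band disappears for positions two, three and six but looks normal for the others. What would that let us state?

A blank lane could mean that the antibody cannot bind or that the mutant HN never accumulated, and actin does not distinguish these. Inside a transfected 293T cell, however, HN is made continuously from a strong promoter and threaded into the endoplasmic reticulum. A single alanine might impair folding and hold it there, but retained protein still enters the lysate. Degradation would have to outpace synthesis enough to cut the level by roughly tenfold or more to erase a clear band. That can happen, but it is unlikely for three separate sequenced point mutants at 24 hours while their immediate neighbours look normal. Instability would more usually give weaker bands, whereas two or three indispensable side chains among tolerant ones is just what a linear epitope tends to show.

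A substitution might also disturb the fold and so affect binding indirectly. By the time HN meets the antibody, though, it has been unfolded in SDS and immobilised on nitrocellulose, so recognition depends mainly on local sequence. This makes an indirect effect unlikely, although it also limits the claim to denatured protein.

The result would support listing positions two, three and six as the key residues. Suitable wording is: "Alanine scanning identified residues X, Y and Z as critical for recognition of denatured PPRV HN by western blot; individual alanine substitutions at the other four positions tested did not appreciably affect detection." The datasheet should give the residue identities, numbering and reference strain, without implying that the other four make no contact or that the same requirements were tested on native virus. Since the constructs already carry HA, an anti-HA probe of the same lysates would be an easy companion panel documenting expression, and it would most likely show HN in all three blank lanes.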